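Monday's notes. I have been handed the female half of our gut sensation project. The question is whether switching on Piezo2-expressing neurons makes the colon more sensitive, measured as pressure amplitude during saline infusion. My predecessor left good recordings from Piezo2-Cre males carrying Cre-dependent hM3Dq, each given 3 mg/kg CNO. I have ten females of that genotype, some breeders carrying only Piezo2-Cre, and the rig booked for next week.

A quick repeat would mistake respiratory distress for a colonic result, and would probably kill these females. Male tolerance tells me nothing about their safety. Even doses above roughly 0.01 mg/kg can cause labored breathing, and intrathecal CNO causes it too. Lung afferents are the suspected cause, though that is unproven.

So I need to limit which neurons carry the receptor. I will cancel next week and breed Piezo2-Cre mice without the hM3Dq allele, since adding virus to my ten females would leave the hazard intact.

I will dilute about 5 µL of retrograde AAV-hSyn-DIO-hM3Dq-mCherry into 20 µL of saline and inject four sites in the colonic muscle wall. After two months, I will record a baseline, give 2 mg/kg CNO intraperitoneally, watch breathing, and record within one to two hours. Afterward, mCherry should be present in T13–L2 and L6 ganglia and absent from L4.

Males go alongside as positive controls, and I will test the sex-by-treatment interaction. If well-labeled females stay unchanged, that may be biology, and it will not justify more CNO.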